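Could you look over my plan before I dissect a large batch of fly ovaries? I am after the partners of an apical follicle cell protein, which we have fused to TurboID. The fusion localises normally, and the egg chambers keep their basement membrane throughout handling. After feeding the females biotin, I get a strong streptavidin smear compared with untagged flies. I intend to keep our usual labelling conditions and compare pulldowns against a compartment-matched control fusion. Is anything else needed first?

Go ahead with your usual conditions. Biotin can accumulate on distant basement membrane when a peroxidase such as HRP produces excess radicals in tissue, and that calls for less substrate or a shorter reaction. Your enzyme is TurboID, a biotin ligase that makes no radicals, so the intact matrix gives you no reason to run that dilution series.

Collect independent replicates of the bait, the matched control fusion and untagged flies, with identical biotin feeding. Perform the streptavidin pulldowns in parallel, then rank candidates by enrichment over the controls.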